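This entry is for top-down quantification of intact proteoforms labeled on cysteines with iodoTMT sixplex. Using one stepped HCD scan for both sequence and reporters leaves most cysteine-containing identifications unquantified. In bacterial lysate with channels differing up to eightfold, normalized collision energies of 30/40/50% give all six reporters for only about a quarter of them. In a test mixture made from one lysate, the surviving ratios lie close to their true values, so checking accuracy does not reveal the loss.

The probable cause is that energies suited to sequencing release reporters inefficiently from intact proteoforms. Weak reporters may also be harder to detect without a scan dedicated to them.

Acquire two MS2 scans per precursor, using CID at 25% for identification and HCD at 80% for reporters. In such samples, this roughly doubles the number of quantified proteoforms while giving about 30% fewer identifications. Count a proteoform as quantified only if it contains cysteine and shows all six reporters, and judge the method by that count.

With two scans and an eightfold channel spread, expect to quantify about 60% of cysteine-containing identifications. Treat that as a planning figure for unequal mixtures rather than a ceiling. The remaining losses may come from the weakest channels falling below detection, or from reporter release that is still inefficient. Cysteine-free proteoforms carry no tag, so for small E. coli proteoforms, plan on quantifying only a quarter to a third of all identifications even with two scans.

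The gain holds for unequally mixed E. coli proteoforms below about 40 kDa on an Orbitrap Tribrid with FAIMS. For balanced channels or other organisms, start with two scans anyway, since the change needs no extra sample preparation. Check before giving up identifications with larger proteoforms, other instrument types or amine-directed tags, and keep your established method for peptides.

To check, run one pool at your real channel ratios with both schemes. Compare the number quantified and the share of cysteine-containing identifications with all six reporters. If both schemes do poorly, examine weak channels, loading and labeling.

A single stepped scan is the right choice when identifications matter most, or when it quantifies as many proteoforms in your own comparison. Otherwise, quantify intact iodoTMT-labeled proteoforms with 25% CID plus 80% HCD by default.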